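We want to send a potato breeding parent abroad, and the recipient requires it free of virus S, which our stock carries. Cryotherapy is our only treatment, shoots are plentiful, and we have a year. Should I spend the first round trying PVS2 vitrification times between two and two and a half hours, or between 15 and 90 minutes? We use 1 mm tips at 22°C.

Think about what would make a time the winner. In any cull, a range chosen to keep recovery respectable may never reach the point where the last unwanted cells die. For you, those are probably infected cells at the meristem's edge. The shorter series would identify a fine storage protocol, but its plants would be likely to fail the import test.

Take the longer series. Virus S calls for overshooting the regrowth peak until about 3–5% of frozen tips make shoots. That is an empirical rule with little data behind it. Undershooting doesn't substitute, a mild overshoot isn't enough, and the soak doesn't cure unless freezing follows.

Compare 120, 135 and 150 minutes, because regrowth can collapse within a quarter of an hour. Put at least 250 tips through the time that leaves a few percent. Ship only lines negative by RT-qPCR at three months and again after three greenhouse months.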